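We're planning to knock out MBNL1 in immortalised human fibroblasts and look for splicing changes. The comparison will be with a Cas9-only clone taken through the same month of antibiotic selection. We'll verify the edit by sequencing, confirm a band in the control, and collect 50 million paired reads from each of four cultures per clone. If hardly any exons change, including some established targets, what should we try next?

Best answer: Before buying more reads, notice that nothing in this design represents the cells as they started. A control can acquire some of the very property you are testing, and the comparison then reports only the remainder. People measuring particle capture by bacteria run into this when their blank particles, which lack the intended binding target, cling anyway, probably by their sugars. Subtracting that blank erases real capture.

Your blank is the selected clone. If it is already short of MBNL1, many exons could be spliced much as in the knockout, and you would underrate the protein's reach.

A Cas9-only clone can give a clear band and still contain far less protein than the parental line. That comes from one other cell system, so treat it as a lead, with compensation by related factors as another possibility. First, blot your control against a parental dilution series with a loading marker, and test several established exons by RT-PCR in parental, control and knockout cells. If the control is low, replace it with one near the parental level. Then deplete MBNL1 acutely in parental cells, which should expose effects hidden by either low dosage or slow adaptation.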